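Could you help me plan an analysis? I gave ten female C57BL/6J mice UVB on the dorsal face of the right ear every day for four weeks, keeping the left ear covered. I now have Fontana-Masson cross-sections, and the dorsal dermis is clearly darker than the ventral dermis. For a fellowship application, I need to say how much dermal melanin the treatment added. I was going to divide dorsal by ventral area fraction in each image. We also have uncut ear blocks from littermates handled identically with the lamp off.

Dividing by the ventral face is the usual choice, but it assumes that this face stayed at baseline. With repeated UVB to one face of a C57BL/6J ear, dermal melanin on the shaded face can fall below normal while the sum of both faces barely changes. Your denominator shrinks and inflates the result. With equal baselines and a constant total, a threefold ratio would mean only a 50% dorsal gain, alongside a 50% ventral loss.

Those littermate blocks matter most, because they supply your baseline.

1. Section the sham ears, then stain and threshold them alongside fresh sections from the treated ears. Keep the covered left ears as secondary controls, since systemic influences can reach them.
2. Outline the dorsal epidermis, dorsal dermis, ventral dermis and ventral epidermis, with the cartilage dividing the faces.
3. Record area fraction and melanin-positive area per millimeter of ear length. Use the latter for sums, since it adds across faces and is not diluted by thickening.
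4. Average sections within each mouse. Call the treated group's dorsal and ventral dermal means E and S, and the corresponding sham means E0 and S0.
5. Report E/E0, S/S0 and (E + S)/(E0 + S0), each with a confidence interval.
6. Repeat for the epidermis, which can gain pigment overall even when the dermis does not.

Look at S/S0 before quoting any within-ear ratio. Even after baseline adjustment, that ratio equals the true fold change multiplied by S0/S.

Write that UVB added dermal melanin overall only if the total rises. If the faces change in opposite directions with a steady total, describe an altered distribution. This would not prove that pigment crossed the cartilage or that the total was exactly conserved. The evidence for the pattern comes from one laboratory, so let your own shams establish whether it occurred.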